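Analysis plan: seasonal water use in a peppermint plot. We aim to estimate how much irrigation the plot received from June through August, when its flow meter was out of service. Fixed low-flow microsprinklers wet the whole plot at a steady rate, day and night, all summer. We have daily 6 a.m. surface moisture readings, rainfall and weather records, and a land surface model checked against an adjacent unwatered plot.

A hasty total could be about half too high, despite excellent correlation, if morning pulses were modeled as steady flow. Pulses can leave modeled soil wetter on average, and just 0.01 cm³/cm³ can shift estimated irrigation by 20% or more. These sprinklers run constantly, however, so that mismatch is absent. We will simulate candidate amounts at constant rates as usual, weight them by fit to the readings, and subtract rainfall from the weighted mean water input. Because findings on timing vary between labs, we will check recovery of a known simulated total.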